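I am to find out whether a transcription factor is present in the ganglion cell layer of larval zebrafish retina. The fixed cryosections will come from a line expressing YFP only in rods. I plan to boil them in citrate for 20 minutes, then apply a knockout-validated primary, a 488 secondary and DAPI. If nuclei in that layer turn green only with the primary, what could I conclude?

The obvious worry is antibody specificity, but the knockout validation covers that.

I also notice that an old label shares my readout, with only rough treatment to remove it. Labels can be stubborn, as when tagged DNA stays with fixed p53 protein through a detergent gel. Rod YFP can likewise outlast boiling and pose as antibody staining. Labs get different results, so a claim about rods would need that checked.

But YFP can mislead me only where it is expressed. Rods lie in the outer retina, well separated from the layer I am scoring, so even complete survival wouldn't change my answer. I could conclude that the factor is present in the ganglion cell layer, and I'll run the stain as planned.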